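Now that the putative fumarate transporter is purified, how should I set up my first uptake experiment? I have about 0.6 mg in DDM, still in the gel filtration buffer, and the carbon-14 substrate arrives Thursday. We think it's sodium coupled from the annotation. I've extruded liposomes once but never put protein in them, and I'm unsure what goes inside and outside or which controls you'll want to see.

I would start with potassium inside, sodium outside and a short time course. Use 100 µg of protein now, and snap freeze the rest in small aliquots with 10% glycerol.

Start by Tuesday. Hydrate 20 mg of dried lipid (3:1 E. coli polar lipid to egg PC) in 20 mM HEPES and 100 mM KCl, adjusted to pH 7.5 with KOH. Freeze and thaw three times, extrude at 400 nm and dilute to 4 mg/mL. Add 10% Triton X-100 in small steps until absorbance at 540 nm peaks and starts falling. Add your protein to half, giving 1:100 by weight, and matching gel filtration buffer to the rest for empty liposomes.

After 30 minutes, add washed Bio-Beads in four portions of about 40 mg/mL, mixing gently at 4°C for an hour or two each, with one overnight. Be thorough, as residual detergent collapses gradients. Remove the beads, pellet at about 200,000 g for 45 minutes, resuspend in inside buffer and extrude again. Pellet once more and take each batch up in 100 µL, checking a little on a gel.

On Thursday, dilute 10 µL into 500 µL of 20 mM HEPES and 100 mM NaCl, adjusted to pH 7.5 with NaOH, containing 10 µM labelled fumarate and 1 µM valinomycin to make the interior negative. At 25°C, take 90 µL at 0.25, 0.5, 1, 3 and 10 minutes. Quench in 2 mL of ice-cold inside buffer, filter on prewetted 0.22 µm nitrocellulose, wash once and count. Count some unfiltered mix to convert to picomoles. If your protein needs a reductant in these buffers, start with β-mercaptoethanol or at most 0.5 mM TCEP, since TCEP carries three carboxylates and at millimolar levels may compete with fumarate.

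The controls I would want, in duplicate, are empty liposomes, external choline replacing sodium, and competition with 1 mM unlabelled fumarate. Keep sodium salts and NaOH out of the choline condition. Success is rising uptake well above all three.

If it is flat, try pH 6 outside for proton coupling, or preload 10 mM fumarate for exchange, removing the external pool first. Then try 1:50 protein to lipid.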